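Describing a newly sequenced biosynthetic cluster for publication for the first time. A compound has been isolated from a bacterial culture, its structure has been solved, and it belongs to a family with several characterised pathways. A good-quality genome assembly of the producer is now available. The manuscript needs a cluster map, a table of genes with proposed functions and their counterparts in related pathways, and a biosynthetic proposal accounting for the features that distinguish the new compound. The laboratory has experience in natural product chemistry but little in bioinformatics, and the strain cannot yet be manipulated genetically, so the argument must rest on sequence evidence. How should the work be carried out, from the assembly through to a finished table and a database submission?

Submit the unannotated assembly FASTA to antiSMASH with KnownClusterBlast enabled, letting it call the genes. Given an annotation, it inherits any omissions, and Prokka, for example, by default drops coding sequences that overlap even a doubtful tRNA. Annotate separately with Bakta and attach its locus tags by coordinates and strand, inspecting any gene that only one method calls. Both antiSMASH and Bakta run in a browser. Beforehand, list the enzymes that the structure demands, marking those needed for its distinguishing features. Choose the region that fits this list, confirm that it is clear of contig ends, and search the genome with core proteins from related pathways to show that it is the only plausible candidate.

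Download the related clusters from MIBiG and align them with clinker on the CAGECAT server. Published annotations can also omit genes, so run their DNA through antiSMASH the same way, keeping the curated names and functions. The exported SVG, coloured by function, becomes the map. antiSMASH regions usually include unrelated flanking genes, so propose boundaries where conservation ends and housekeeping genes begin, and call them putative.

Run each protein through BLASTp against Swiss-Prot and the related pathways, and through InterProScan for domains. Check start codons where lengths disagree with homologues. Give each gene a row with its name, locus tag, protein length, proposed function, closest characterised homologue with organism and accession, percent identity and similarity, and counterparts in each related pathway. Favour experimentally studied homologues, since most database descriptions are automatic, and assign only a general enzyme class below roughly 40% identity. Record software versions as you go.

Build the proposal with shared genes accounting for the scaffold, and extra, missing or altered genes accounting for the new features. Confirm every apparent absence, in your cluster or a relative, with tblastn against the DNA. For modular systems, check substrate predictions, catalytic residues and predicted stereochemistry against the structure. Search the rest of the genome for unexplained steps, and acknowledge any that remain. Sequence evidence supports a putative assignment, which is commonly publishable. Isotope feeding or an assay of one distinctive enzyme expressed in E. coli would strengthen it without genetics in the producer.

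Start the NCBI submission early, registering a BioProject and BioSample and depositing the reads and assembly. If you request PGAP annotation, finalise the table afterwards so that its identifiers match the public record, and check that the record includes every gene in the table. Then submit the cluster to MIBiG with its accession, coordinates, compound structure and actual level of evidence, checking that this meets their current criteria.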